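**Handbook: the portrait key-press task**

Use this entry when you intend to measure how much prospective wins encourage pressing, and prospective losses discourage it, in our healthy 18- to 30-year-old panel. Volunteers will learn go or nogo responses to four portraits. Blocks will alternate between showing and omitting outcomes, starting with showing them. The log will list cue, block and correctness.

1. Score the block types separately. In this population and task, Pavlovian bias runs roughly 40% higher without feedback, which averaging hides.
2. From accuracies, calculate bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Plot all four, because better or worse performance can raise it.
3. Since early learning might contribute, omit block 1 and compare each remaining flanked no-feedback block with its neighbors' mean, in percent and log odds (adding 0.5 to correct and error counts).
4. Unless the gap vanishes on both scales with narrow confidence intervals, report two scores.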